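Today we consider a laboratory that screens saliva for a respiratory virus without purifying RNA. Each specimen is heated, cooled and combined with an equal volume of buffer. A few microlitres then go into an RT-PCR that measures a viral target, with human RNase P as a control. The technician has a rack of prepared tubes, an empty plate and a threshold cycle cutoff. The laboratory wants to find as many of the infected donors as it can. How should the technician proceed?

Leave the rack alone for at least five minutes, and then pipette only from the upper liquid, keeping the tip clear of the sediment. If you stir anything up, wait again. You were taught to mix uneven samples before drawing from them, but here that carries particulates into the well, where they probably inhibit the reaction. At full efficiency, each cycle of delay looks like a halving of the target, so seven cycles looks like a loss of over a hundredfold. A positive can disappear beyond your cutoff.

Settling does not rescue every specimen. Some lose their viral signal while RNase P amplifies perfectly well, and you cannot identify them by eye. Spike a separate aliquot to look for interference. When the spike fails, or you still suspect infection, extract RNA or take a swab, because further dilution and heating are unreliable remedies.

The evidence is thin, and not all laboratories agree. Before screening, spike a few dozen individual negative salivas with inactivated virus, run each mixed and settled, and compare detection and Ct values yourselves.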